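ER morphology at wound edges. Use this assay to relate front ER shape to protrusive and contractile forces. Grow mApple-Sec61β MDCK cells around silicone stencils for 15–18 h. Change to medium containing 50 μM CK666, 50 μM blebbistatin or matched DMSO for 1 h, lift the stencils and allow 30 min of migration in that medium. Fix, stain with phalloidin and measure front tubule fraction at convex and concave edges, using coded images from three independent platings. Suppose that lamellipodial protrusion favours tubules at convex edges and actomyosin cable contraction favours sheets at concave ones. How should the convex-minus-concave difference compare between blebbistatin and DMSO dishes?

I start from what each edge contributes. Under the stated model, protrusion keeps convex fronts tubular, while cable contraction keeps concave fronts sheet-rich. Blebbistatin inhibits myosin II, so it should relax the cable while leaving Arp2/3-driven protrusion largely intact.

Bath inhibition is easiest to interpret in single cells, where the drug has ready access and the response belongs to the cell being measured. Does a stencilled epithelium allow the same reasoning? Its apical surface is exposed, and an hour is ample for this permeable drug, so the cable should be weakened from the moment of lifting.

Could treating every cell change the ER generally and mimic an edge response? Some general shift is plausible, but both edge types share the bath, so an equal shift subtracts out. To erase the contrast by itself, the drug would have to push nearly all ER towards one form, which is unlikely after 90 minutes with microtubules intact. Cells behind the edge in the same images would reveal that.

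I expect a smaller convex-minus-concave difference with blebbistatin than with DMSO, mainly because the concave tubule fraction rises while the convex fraction stays high. The difference need not reach zero, since protrusion can still favour convex edges.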